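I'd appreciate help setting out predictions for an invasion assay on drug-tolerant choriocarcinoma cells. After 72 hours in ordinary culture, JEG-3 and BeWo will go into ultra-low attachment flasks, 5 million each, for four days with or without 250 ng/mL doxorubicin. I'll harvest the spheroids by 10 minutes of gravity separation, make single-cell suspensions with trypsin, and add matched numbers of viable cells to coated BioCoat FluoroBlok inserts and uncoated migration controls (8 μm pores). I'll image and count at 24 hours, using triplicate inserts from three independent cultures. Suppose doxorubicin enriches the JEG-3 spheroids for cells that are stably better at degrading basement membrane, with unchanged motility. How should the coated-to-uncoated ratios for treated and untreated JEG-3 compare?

The uncoated insert measures how readily your cells attach and cross an 8 μm pore, while the coated insert adds the job of getting through matrix. Dividing one by the other largely removes what they share, so the question is whether anything in the preparation could hide a difference in matrix degradation.

Trypsin is one candidate, since it clips surface proteins and dissociation removes the contacts that cells had in the spheroid. To erase your effect, though, it would have to disable the treated cells selectively for most of the assay. Both groups get the same digestion, surface proteins generally recover over hours, and a stable trait will be expressed again well within 24 hours. Dissociation limits your conclusion to spheroid-derived cells, without testing collective invasion, but it is unlikely to change the direction.

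Lingering doxorubicin damage is another candidate. Cells scored as viable at seeding may be arrested or may die overnight, while untreated cells keep dividing. That could noticeably lower the raw treated counts, but it applies to both coated and uncoated inserts and should mostly cancel. It would mislead only if survival or division differed substantially between the two surfaces, which is unlikely to outweigh a real invasive advantage in one day.

I would therefore predict a higher coated-to-uncoated ratio for treated JEG-3 than for untreated JEG-3. Uncoated counts should be similar, or somewhat lower after treatment, with proportionally more treated cells crossing the coating. Calculate the ratio within each culture and divide treated by untreated to get an invasion index, which should exceed 1. Its size depends on the degree of enrichment and how strongly the coating limits passage, and your supposition makes no prediction for BeWo.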